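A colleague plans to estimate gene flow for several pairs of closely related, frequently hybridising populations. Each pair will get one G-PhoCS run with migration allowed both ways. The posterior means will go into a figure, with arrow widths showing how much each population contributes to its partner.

Those arrows may not be reproducible. In Heliconius and simulated pairs, amount and direction change between runs when effective migrants per generation (Nm) exceed about 1. For other taxa, begin by checking for the same behaviour.

Give each pair three differently seeded runs, computing Nm = M × recipient θ / 4 both ways in each. Keep the arrows for consistent estimates below about 1. Higher values need both agreement and matched simulations that correctly recover one-way and symmetric migration. Failing that, draw a plain line marked "high gene flow, precise amount and direction unresolved".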